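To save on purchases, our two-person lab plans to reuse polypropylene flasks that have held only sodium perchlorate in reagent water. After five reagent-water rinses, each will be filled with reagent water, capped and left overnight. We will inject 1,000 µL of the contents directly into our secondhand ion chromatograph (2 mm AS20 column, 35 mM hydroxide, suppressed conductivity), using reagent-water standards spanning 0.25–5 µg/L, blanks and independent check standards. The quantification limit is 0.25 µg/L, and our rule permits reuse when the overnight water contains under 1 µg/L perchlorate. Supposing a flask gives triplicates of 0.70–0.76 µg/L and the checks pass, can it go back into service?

Your highest replicate is 0.24 µg/L below the limit, so the question is whether the method could be reading low by enough to matter. A true concentration of 1 µg/L would require your mean of about 0.73 to be low by more than a quarter. The triplicates span only 0.06 µg/L, they lie within the calibration range at about three times the quantification limit, and independent checks pass. That leaves little room for such an error, whatever the age of the instrument.

A 1,000 µL injection is large for a 2 mm column, and in a salty sample competing anions could broaden the perchlorate peak and lower its recovery. Your flasks have held only sodium perchlorate in reagent water, however, so the samples match the standards, and the strongly retained perchlorate focuses at the head of the column. Conductivity cannot prove a peak's identity, but a coeluting substance leached from the plastic would add signal, making a clean flask look worse. Injector carryover would act in the same direction and should show in your blanks.

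The remaining possibility is that the soak misses perchlorate that comes out later. Sodium perchlorate is extremely soluble, and polypropylene has essentially no ion-exchange sites to hold it, so there is no plausible large reservoir in the walls. The small residue you see could readily come from liquid trapped around the neck or cap. It is measurable, but your rule allows a measurable residue, and you have tested exactly the overnight water that the rule specifies.

Yes, the flask can go back into service under your rule. The risk that it actually exceeds the limit is negligible, and no further testing is needed.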